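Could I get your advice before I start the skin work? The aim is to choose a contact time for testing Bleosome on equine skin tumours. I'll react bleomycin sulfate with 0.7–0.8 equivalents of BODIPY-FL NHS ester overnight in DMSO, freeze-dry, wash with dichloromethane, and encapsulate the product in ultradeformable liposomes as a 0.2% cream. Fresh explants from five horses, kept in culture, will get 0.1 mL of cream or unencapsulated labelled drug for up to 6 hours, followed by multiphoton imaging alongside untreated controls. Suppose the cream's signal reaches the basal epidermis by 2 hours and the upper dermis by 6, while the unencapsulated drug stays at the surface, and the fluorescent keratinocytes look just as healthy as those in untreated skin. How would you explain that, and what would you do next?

The obvious reading is that the liposomes carry bleomycin through the stratum corneum, which the large, hydrophilic free drug barely crosses, and that the cells haven't had time to look damaged.

Could they look healthy because BODIPY has disabled the drug? Labelling an amine in the metal-binding region could certainly reduce DNA cleavage. But would fully active bleomycin look any different here? It causes DNA breaks quickly, yet visible death generally takes a day or more, and many keratinocytes in normal skin aren't dividing. I'd expect normal morphology at six hours either way. Besides, you're using the label to measure location, which doesn't require cytotoxicity, and both arms carry the same conjugate.

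I'd next take six hours of contact into tumour explants, with two hours for comparison, since tumour thickness and keratinization may change penetration. Use unlabelled Bleosome and empty liposomes to compare early γH2AX staining and viability at 48–72 hours.

The delivery explanation holds, and six hours is the sensible starting point for reaching the upper dermis.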